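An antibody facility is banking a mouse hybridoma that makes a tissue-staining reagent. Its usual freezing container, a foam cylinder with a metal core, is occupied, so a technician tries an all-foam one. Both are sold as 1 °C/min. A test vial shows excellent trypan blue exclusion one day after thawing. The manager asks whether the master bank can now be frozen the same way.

The substitute container has no metal core, so it may store and conduct heat differently despite carrying the same rating.

**Question 1. Why is the test vial insufficient?**

A passive container's cooling depends on its insulation, thermal mass and starting temperature. Nominally equivalent models can differ around threefold in cooling time. Trypan blue reveals only whether membranes are leaking now, whereas freezing injury can take days to appear as lower secretion, arrested growth and death. A missing core does not prove that the container is unsuitable, but it is a good reason to measure.

**Question 2. How should the technician establish the cooling rate?**

He should place a logging probe rated for −80 °C in a dummy vial with the working volume of medium, load the other positions as for the bank, and close the lid tightly around the lead. He then reproduces the full procedure, including any cold equilibration, logging every one to five minutes until the temperature is steady.

After about four runs, he plots the curves and calculates rate = 30 °C ÷ minutes from −10 to −40 °C. He wants a gradual, repeatable fall near 1 °C/min. Reaching −80 °C within an hour suggests trouble. If cooling is too rapid, he adds insulation or thermal mass, or switches containers, and repeats. Finally, he fixes the load, starting temperature and freezer location, and takes the minimum hold before nitrogen storage from the slowest run.

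**Question 3. What would show that the cells recover?**

He should freeze pilot vials under those conditions and compare them with unfrozen cells of the same batch at 24 and 96 hours after thawing. Viability should remain stable, total cell number should climb, and antibody should accumulate in the medium. Experience with other cells cannot establish how sensitive this hybridoma is, so the master bank waits for that result.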